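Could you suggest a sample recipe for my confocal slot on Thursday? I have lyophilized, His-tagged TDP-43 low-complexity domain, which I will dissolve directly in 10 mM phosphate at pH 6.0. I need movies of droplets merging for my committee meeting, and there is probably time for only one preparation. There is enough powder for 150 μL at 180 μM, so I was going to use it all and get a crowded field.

When this domain goes straight from powder into low-salt buffer, extra protein can give smaller droplets that stick together without merging. Make your sample at about 40 μM, where you can hope for fusing droplets a few micrometers wide. Your 180 μM recipe would hold more dense phase at equilibrium, but it may stall as submicron specks before you have focused.

Check the final pH, because the powder can carry purification acid. Note when you add buffer, start filming promptly, and look for touching pairs that relax into one sphere. Do not judge the tube by its cloudiness, since an overloaded sample can look nearly clear.

If you find only tiny, stuck droplets, dilute a portion with the same buffer and watch for several minutes. Should your question allow additives, yeast RNA at 20 ng/μL may also restore fusion at around 100 μM protein.

The 40 μM figure rests on limited evidence from one tagged construct. Use your spare powder to check 20, 40 and 80 μM on any available microscope beforehand.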